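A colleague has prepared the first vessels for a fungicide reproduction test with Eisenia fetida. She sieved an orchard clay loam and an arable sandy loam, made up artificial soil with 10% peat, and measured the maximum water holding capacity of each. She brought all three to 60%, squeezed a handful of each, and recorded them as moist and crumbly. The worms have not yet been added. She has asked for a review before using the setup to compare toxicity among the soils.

The moisture needs resetting. Worms respond to how tightly water is held, which neither a percentage nor a squeeze reveals. Artificial soil is suitably moist at 40–60% of capacity, whereas a fine soil at 60% may be around −1,600 hPa, dry enough to threaten cocoon production. Even the sandy loam may be short of water.

She should match the artificial soil's matric potential at 55% of capacity, approximately −40 hPa or pF 1.6. This means draining saturated triplicates, packed like the vessels, on a suction table and pressure plate from pF 0 to at least 2.5. A fitted retention curve then gives each soil's water content at the target. Values of 65–80% of capacity should be accepted and documented. Lacking that equipment, she can start the sandy loam at 70% and the clay loam at 75%, then adjust by tensiometer.

She should dose fresh soil before final watering, since stirring wet soil compacts it, and later compare control reproduction. The target is workable, though not a proven optimum, and toxicity may still differ with organic carbon and pH.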